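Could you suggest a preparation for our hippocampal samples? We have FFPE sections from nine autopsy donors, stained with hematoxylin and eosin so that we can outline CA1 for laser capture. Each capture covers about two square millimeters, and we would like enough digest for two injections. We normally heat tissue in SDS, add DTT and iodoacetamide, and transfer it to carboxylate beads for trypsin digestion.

Samples like yours arise when tissue is stained to guide dissection, so the dyes travel with the protein into the lysate. Reducing and alkylating in that mixture can lose up to 80% of the peptide yield, even with bead washes afterward. Eosin is the suspected cause. Do the SP3 bead clean-up first, and expect about the yield of unstained tissue.

1. Extract and de-crosslink in 2% SDS, 300 mM Tris, pH 8, leaving out DTT and iodoacetamide.
2. Clear the lysate and add 200 µg of beads per capture. Add 2.5 volumes of acetonitrile and shake for 10 minutes.
3. Remove the liquid on a magnet. Wash twice with 70% ethanol and once with acetonitrile. Finishing these washes before the next step matters most.
4. Resuspend in 80 µL of 50 mM ammonium bicarbonate and reduce with 10 mM DTT for 45 minutes at 50 °C.
5. Cool, then alkylate with 20 mM iodoacetamide for 45 minutes at 22 °C in the dark.
6. Digest overnight at 37 °C with trypsin at 1:50 enzyme to protein, then give a second equal dose for four hours.
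7. To remove lingering SDS, add formic acid to 1% and then acetonitrile to 95%. Acidifying first improves recovery. Bind for 10 minutes, wash with acetonitrile and elute in 2% DMSO.

The evidence is narrow and the mechanism unproven, so rehearse on spare sections from several donors. Run stained and unstained pairs in both orders, assay the peptides fluorometrically, and divide stained by unstained yield for equal tissue amounts. Washing first should bring that ratio near one. Compare missed cleavages too, and check that profiles group by donor rather than stain. Don't judge by identification counts, which can look normal when equal peptide amounts are injected.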